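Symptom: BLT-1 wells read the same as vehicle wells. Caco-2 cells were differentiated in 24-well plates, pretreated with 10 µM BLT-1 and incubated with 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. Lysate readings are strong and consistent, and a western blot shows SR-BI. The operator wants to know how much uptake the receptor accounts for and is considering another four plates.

Adding plates is the usual response, but it only sharpens a measurement that can miss SR-BI. Under these conditions, expect roughly 100% of vehicle signal from NBD, whereas 21-methylpyrenyl-cholesterol loses over 60%. Change the probe first.

1. Offer each probe at 5 µM for three hours in lipid mixtures with 2 or 5 mM taurocholate. Pyrene uptake should rise more than tenfold at the higher concentration. A slight rise suggests that a probe bypasses micelles.
2. Pilot BLT-1 with both probes at 5 mM taurocholate.
3. Wash with 2 mM taurocholate, lyse in 0.5% SDS and read against lysate standards, using 330/400 nm for pyrene and 470/530 nm for NBD.
4. If only pyrene falls, calculate replicates from its effect and variance. If both fall, see whether that persists without SR-BI. If neither falls, check inhibitor activity and receptor expression.

Reports on NBD conflict. Ezetimibe at 50–100 µM can reduce its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages. Test ezetimibe and SR-BI or NPC1L1 knockdown locally before adopting it as a passive control.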